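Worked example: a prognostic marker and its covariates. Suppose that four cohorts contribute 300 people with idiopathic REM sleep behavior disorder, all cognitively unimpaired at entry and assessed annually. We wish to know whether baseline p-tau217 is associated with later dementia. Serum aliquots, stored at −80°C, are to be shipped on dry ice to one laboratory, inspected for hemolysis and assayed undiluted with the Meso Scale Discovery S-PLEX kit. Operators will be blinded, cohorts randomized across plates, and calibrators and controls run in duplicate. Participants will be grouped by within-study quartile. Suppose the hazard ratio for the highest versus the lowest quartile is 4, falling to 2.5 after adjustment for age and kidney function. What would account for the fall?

Let's follow the p-tau217 from neuron to hazard ratio. Its release rises with Alzheimer-type pathology, which can accompany the synuclein disease underlying this sleep disorder and becomes commoner with age. Some reaches the blood, where its concentration depends on removal as well as supply. Poorer kidney function raises it without requiring any extra brain pathology. So our top quartile will tend to collect older people and those with weaker kidneys, who already have a higher risk of dementia.

Next we let the blood clot. Could tau be left in the clot, cleaved or dephosphorylated? Serum can read lower than plasma, but a roughly proportional loss preserves ranks, and we are using our own quartiles with no borrowed plasma cutoff. To scramble the top and bottom groups, losses would have to vary enormously or push many samples to the assay floor, which is unlikely with a method as sensitive as S-PLEX. Storage at −80°C and dry ice limit further breakdown. On the plate, fragments lacking either antibody site go uncounted, but the same selection applies to everyone. Besides, both models use the same measurements, so random losses would blur both estimates without explaining the gap between them.

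Now we adjust, comparing people of similar age and kidney function. The log hazard ratio goes from 1.39 to 0.92, a drop of about a third. Hazard ratios can shift on adjustment even without confounding, but that effect usually moves them away from 1, so it is a poor explanation here.

We can therefore attribute the fall to confounding by age and kidney function, with age probably contributing more. Adding the covariates separately would help show their contributions. Part of the crude fourfold hazard reflected who landed in the top quartile, and with those factors held equal, high p-tau217 remains associated with an estimated 2.5 times the hazard of dementia.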